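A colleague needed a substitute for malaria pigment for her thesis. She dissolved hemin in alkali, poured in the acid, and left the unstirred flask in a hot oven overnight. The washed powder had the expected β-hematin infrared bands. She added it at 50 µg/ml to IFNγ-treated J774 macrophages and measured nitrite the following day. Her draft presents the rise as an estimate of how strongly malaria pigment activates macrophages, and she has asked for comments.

The draft needs a crystal size measurement before this estimate can be interpreted. Fast acidification without stirring favors clumps of nanocrystals, which give the same infrared bands as larger crystals. In a mouse macrophage line, expect such clumps to boost IFNγ-induced nitric oxide about threefold, against twofold for the same mass of parasite-sized synthetic crystals.

She should look for uniform 0.8–1.0 µm crystals by scanning electron microscopy. In Cu Kα powder diffraction, the (031) and (131) peaks should be about 0.3° wide at half maximum, allowing for instrument broadening. Widths near 0.8° indicate nanocrystals.

If the powder fails, she should remake it, stirring during dissolution and adding propionic acid dropwise over 20 minutes, still stirring, to about pH 4. It should then stand at 70°C for 18 hours before washing.

None of this shows that she has overestimated natural pigment, which carries lipids and can be more stimulatory than acid-precipitated material. That evidence is thin and lacks crystal sizes. She should therefore test validated crystals beside natural pigment at equal heme doses in her J774 cells.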